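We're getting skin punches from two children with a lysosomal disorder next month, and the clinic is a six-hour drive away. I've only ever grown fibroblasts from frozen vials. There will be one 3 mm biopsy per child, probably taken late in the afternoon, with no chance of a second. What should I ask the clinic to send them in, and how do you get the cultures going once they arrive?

Ask for each punch to go straight into a sterile tube filled with DMEM, 10% FBS and penicillin/streptomycin, ideally labelled tubes you supply. Sterile saline will do for the drive if necessary. Tell them explicitly that there must be no formalin and no freezing, and ask for alcohol-cleaned skin and a punch that includes dermis. Transport at room temperature in an insulated box. Next-morning processing is fine, so refrigerate the tubes overnight and start fresh.

I'd use explants, since collagenase is faster but easier to get wrong. Handling one child's sample at a time, wash three times in PBS with antibiotics, trim off fat and cut into 10 to 12 pieces with fresh scalpels, keeping the tissue wet. Place two or three pieces per well in gelatin-coated six-well plates with about 0.8 mL of DMEM, 20% FBS and antibiotics. Floating pieces won't grow out, so pin any that lift under a sterile coverslip. Split each child between two plates with separate medium bottles, ideally in different incubators.

Keep them at 37°C in 5% CO2 and disturb them as little as possible for a week, adding about 200 µL every two days to prevent drying. Once they are attached, increase to 2 mL and feed every two to three days. Cobblestone keratinocytes usually appear first, followed by fibroblasts at one to two weeks. Patient cells can be slower, so give quiet wells six weeks.

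Passage into a T25 when outgrowth is dense, usually at three to five weeks, and refeed the explants for a second crop. Freeze several vials in 90% FBS with 10% DMSO by passage two or three, and test for mycoplasma. Avoid routine amphotericin, and drop antibiotics before lysosomal assays.

Before the day, confirm that consent covers cell lines and practise on surplus skin if you can. If you can't, consider having a clinical cytogenetics lab establish half of each punch as insurance.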